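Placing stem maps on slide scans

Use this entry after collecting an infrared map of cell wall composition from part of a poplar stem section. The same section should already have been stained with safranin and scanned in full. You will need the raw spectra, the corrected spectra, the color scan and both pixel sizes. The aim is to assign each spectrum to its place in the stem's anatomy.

The usual approach clusters both images and maximizes mutual information (MI), but MI rewards any consistent pairing, including cell wall on bare slide. Background-rich windows can therefore win even when background has a separate class.

1. Give background label 0 in both images. Threshold integrated raw absorbance, since scattering correction makes empty pixels appear to absorb. In the scan, subtract the slide color in optical density space and mark near-white pixels.
2. Match pixel sizes and cluster the foreground into eight spectral and ten stain classes, giving labels to compare.
3. At each position, calculate MI including background, the shared background fraction b, and the fraction m that is background in only one image. This exposes the mismatches.
4. Maximize restricted mutual information, MI + m·log₂(1−α) + b·log₂(1 + αm/b), in bits, with α = 0.25. The last term is zero when b = 0. Background mismatches now carry a cost, while tissue classes pair freely.
5. Inspect vessel overlays, confirm that m is small, and vary α and the cluster counts, because performance on plants is not established.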